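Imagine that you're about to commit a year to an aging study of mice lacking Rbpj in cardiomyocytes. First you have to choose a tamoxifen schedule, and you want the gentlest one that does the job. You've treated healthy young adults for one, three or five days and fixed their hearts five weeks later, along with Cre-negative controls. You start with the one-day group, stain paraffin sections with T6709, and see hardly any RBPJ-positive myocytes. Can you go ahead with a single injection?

You can't tell yet, because a mouse that never received tamoxifen would probably look the same. On tissue, T6709 behaves as a readout of Notch activation. A quiet adult heart contains RBPJ but has little Notch activity, so it comes out almost empty. Every schedule will look successful, you'll pick the weakest, and you may spend a year aging mice that still have much of their protein. Turning up the detection is no reliable way out.

So the decision that matters most is which antibody you buy. You want one that sees total RBPJ, and Cell Signaling's rabbit monoclonal D10A4 is a good choice.

Now take fresh sections from all four groups. Heat them in pH 9 retrieval buffer, then block with 5% BSA. Add D10A4 together with mouse anti-α-actinin to mark the myocytes, and leave them overnight at four degrees Celsius. Try D10A4 at 1:300 first, and work toward 1:2,000 if you use amplification. Next morning, put on your secondaries for an hour at room temperature. Add wheat germ agglutinin and DAPI, because you need to know whose nucleus you're counting.

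Look at the Cre-negative hearts first. You should see crisp nuclei and a little cytoplasmic signal. Then look between the myocytes in your knockouts, where the other cells should still light up. Settle on the condition that distinguishes control from knockout myocytes best, and use it throughout.

For each schedule, take the fraction of myocyte nuclei that are positive, divide by the control fraction, and subtract from one. That is your protein loss, and you choose the mildest schedule that reaches the level you need.

I should add that we don't know why T6709 behaves this way, and labs don't all agree that it does. Test it yourselves by putting both antibodies on serial sections of a resting control, with an infarcted heart alongside to show that your T6709 works.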